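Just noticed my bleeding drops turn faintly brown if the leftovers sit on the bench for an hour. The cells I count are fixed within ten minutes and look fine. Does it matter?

No, that is normal and does not matter for your counts. The browning is melanization: bleeding activates phenoloxidase, largely released by crystal cells, and it slowly makes pigment in the standing hemolymph. Cells fixed within ten minutes are preserved well before that builds up, so carry on as you are.

If you ever need to keep cells alive for longer, bleed into medium containing about 0.1 mM phenylthiourea, which blocks the enzyme. It is toxic, so handle it carefully, and leave it out when melanization is what you are measuring.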